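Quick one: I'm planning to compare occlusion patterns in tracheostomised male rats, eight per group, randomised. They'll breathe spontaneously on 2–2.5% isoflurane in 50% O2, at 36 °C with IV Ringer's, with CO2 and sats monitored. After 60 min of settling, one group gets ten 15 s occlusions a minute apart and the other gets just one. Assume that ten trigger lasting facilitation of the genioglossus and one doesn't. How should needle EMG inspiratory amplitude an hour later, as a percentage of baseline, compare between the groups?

Expressing EMG as a percentage of baseline relies on the electrodes sampling the same muscle fibres throughout, on steady background drive, and on a baseline burst clearly above noise. Those conditions are easiest to meet in a still, anaesthetised preparation, and yours is close to the standard one for this response. The tracheostomy also means that changes in upper airway resistance won't feed back on the signal.

The amplitude could creep upward over an hour as anaesthetic depth, CO2 or needle position changes. But you allow 60 minutes for settling, hold temperature, give fluids and monitor gases. More importantly, the single-occlusion rats go through the same preparation, so drift should appear in both groups. To mimic facilitation, it would have to add tens of percent selectively to the ten-occlusion group, and I see no reason for that. Just match the time from baseline to the final reading, since the train takes about nine minutes longer.

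The other thing I'd consider is that 2–2.5% isoflurane is fairly deep and can depress hypoglossal output, making percentages unstable if the baseline is tiny. Spontaneously breathing rats can retain phasic genioglossus activity under isoflurane, though, and you'll see whether the bursts are clear before occluding. Keep each rat's concentration fixed from baseline onward. The 50% oxygen will blunt desaturation, but occlusion still interrupts lung-volume feedback, and your premise is that ten are sufficient.

I'd expect the ten-occlusion group to be clearly above baseline an hour later, perhaps 130–180% as a rough guess, and the single-occlusion group to sit near 100%, give or take shared drift. Both should show larger bursts during an occlusion, but only the repeated group should show a lasting increase. The difference between the groups is your estimate of facilitation.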